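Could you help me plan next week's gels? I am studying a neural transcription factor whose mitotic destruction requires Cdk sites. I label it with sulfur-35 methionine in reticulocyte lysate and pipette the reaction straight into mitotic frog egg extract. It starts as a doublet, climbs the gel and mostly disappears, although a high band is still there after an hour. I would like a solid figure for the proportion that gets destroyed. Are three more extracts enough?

Change the substrate preparation before replicating. Lysate kinases may have already phosphorylated your factor, speeding it toward a hyperphosphorylated state that resists destruction, so repeats could all underestimate the proportion. Split one translation. Give half alkaline phosphatase on agarose beads for 30 minutes at 37°C, using enough to collapse the doublet. Spin both halves through desalting columns, which catches the beads and keeps phosphatase out of the extract. Assay them together in each extract, summing all bands relative to time zero. This effect is documented for only one protein, so drop the treatment if the halves agree.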